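Plant scientists reasonably assume that wheat given no extra zinc won't suffer zinc poisoning. But without MTP1, a transporter that stores the surplus in stem nodes, ordinary compost delivers a sterilising dose. Adding more makes no difference to a harvest that is already zero.

Immunologists meet something similar when they feed a self protein to the cells that display antigens. A T cell receptor may respond almost as strongly to unfed cells, which probably display their own copy. In either experiment, a background supply can make an important input look irrelevant.

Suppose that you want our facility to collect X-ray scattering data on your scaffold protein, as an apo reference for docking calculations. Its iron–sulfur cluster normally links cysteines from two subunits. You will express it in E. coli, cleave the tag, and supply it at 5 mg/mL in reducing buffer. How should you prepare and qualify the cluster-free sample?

Any reference defined by an absence depends on what its surroundings have already provided. Your culture and buffers, like compost, contain metals, and your unloaded scaffold, like the unfed cell, may already be occupied. It can purify entirely as a colorless dimer, apparently with a stray metal across the cluster site. We would measure that particle accurately, and you would dock something twice the apo size.

Please don't submit the as-purified size as evidence of the apo state. Compost washes off roots, but a bound metal calls for strong chelation. Use 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, overnight at room temperature, and don't assume that brief EDTA is equivalent.

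Send concentration-matched gel filtration traces of untreated protein, stripped protein and a folded mutant lacking the bridging cysteines. Also reload a chelator-free portion anaerobically overnight, using 5 mM DTT and up to twelvefold ferric chloride and sodium sulfide, then desalt. If stripping and mutation give monomer and reloading gives some colored dimer, submit the stripped monomer.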